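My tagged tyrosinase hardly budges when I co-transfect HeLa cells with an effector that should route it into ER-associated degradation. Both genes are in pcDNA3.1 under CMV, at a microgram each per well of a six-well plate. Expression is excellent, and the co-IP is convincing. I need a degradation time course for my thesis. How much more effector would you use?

Leave the effector alone for now and make less tyrosinase. CMV-driven substrate can persist even when bound, probably because the endogenous factors that ubiquitinate and extract it are fully occupied. Switch tyrosinase to SFFV U3, since diluted CMV plasmid can still overload single cells. Try 50 to 500 ng with total DNA constant. Take the lowest quantifiable dose where the fraction left by the effector has stopped dropping, then adjust the effector and run your chase. The evidence comes from one other substrate family, so compare with your current construct.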